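An immunologist would naturally assume that a label confined to the right cells at the beginning and end of an experiment was confined to them throughout. However, a dye marking mouse lung macrophages can appear temporarily in dendritic cells during allergen challenge, possibly because they engulf labeled neighbors. Neither check detects this.

A geneticist might equally assume that waiting longer after deleting a gene gives a clearer result. But mouse sperm precursors can lose a needed protein within days, after which they die and are probably not replaced. Late samples consist largely of cells that kept the gene. In each case, the system drifts back toward its original appearance before it is examined.

Worked case

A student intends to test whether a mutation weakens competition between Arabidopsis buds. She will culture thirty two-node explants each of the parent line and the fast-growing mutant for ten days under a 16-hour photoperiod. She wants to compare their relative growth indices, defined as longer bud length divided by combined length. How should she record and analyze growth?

Her system can also end much as it began, with the informative stage lost in between. The buds start equal, and a period of dominance may prove as temporary as the misplaced dye or the deficient cells. In some genotypes the leader stops and the inhibited bud catches up, even within ten days. The resulting low index would falsely confirm her hypothesis.

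Equal branches demonstrate weak competition only when their growth coincided. Mouse tissues require new animals at each time point, but she can follow the same explants, and should measure both buds daily. She should calculate the index only where a bud has exceeded about 2.5 mm/day, and plot top against bottom length through successive days. Diagonal paths are simultaneous, paths along an axis show dominance, and paths that bend sharply from an axis toward the diagonal are sequential. Her hypothesis is supported if the mutant has more simultaneous paths, and not merely more sequential ones.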